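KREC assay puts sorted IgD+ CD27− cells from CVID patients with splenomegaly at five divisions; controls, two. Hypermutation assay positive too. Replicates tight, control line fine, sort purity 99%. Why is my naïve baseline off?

Your assay is probably right, and the gate is capturing cells that aren't naïve. CVID with splenomegaly is strongly associated with expanded CD21-low B cells, many of which are IgD+ CD27− and have divided extensively. Purity only tells you that the cells fall within the gate you drew.

I'd consider these causes, in order:

1. CD21-low cells are raising the average. They are typically CD19-high, CD38-low and CD11c+, so adding CD21 and CD11c will let you remove them.
2. CD27-negative or dim IgM memory cells are included. This matters because naïve-like CD21-low cells often carry few mutations and may not explain all your hypermutation signal. Healthy naïve sorts usually contain few memory cells, but how far that changes with disease is unsettled, so check both groups. Use a bright CD27 conjugate and add CD45RB (clone MEM-55).
3. True naïve cells have undergone extra homeostatic proliferation. That would be a real finding, but it wouldn't account for the mutations by itself.

The quickest check is to look in your existing files for a CD19-bright population within the gate, and to compare division counts with clinical CD21-low percentages if available. Three extra divisions means eightfold fewer KRECs per cell, so if the remaining naïve cells were normal, they could make up only about an eighth of your sample. A modest CD21-low fraction would therefore mean that something else, probably naïve proliferation, contributes too.

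To settle it, re-sort a few patients and controls, splitting IgD+ CD27− cells into CD21+ CD11c− CD45RB− naïve, CD21-low, and CD21+ CD45RB+ fractions. Exclude CD24-high CD38-high transitional cells in both groups, since they have barely divided and pull the estimate down. Run both assays on each fraction with matched DNA inputs, and treat signal joints near the detection limit as giving only a minimum division count.

If the refined naïve fraction returns to about two divisions without mutations, use it as your baseline. If it stays high but unmutated, report increased naïve proliferation. If mutations persist, heavy-chain sequencing will show whether they come from a minor subset or an expanded clone. Count mutations per sequence, since one or two don't establish memory contamination, whereas loads approaching those of CD27+ cells suggest memory cells are passing even the tighter gate.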